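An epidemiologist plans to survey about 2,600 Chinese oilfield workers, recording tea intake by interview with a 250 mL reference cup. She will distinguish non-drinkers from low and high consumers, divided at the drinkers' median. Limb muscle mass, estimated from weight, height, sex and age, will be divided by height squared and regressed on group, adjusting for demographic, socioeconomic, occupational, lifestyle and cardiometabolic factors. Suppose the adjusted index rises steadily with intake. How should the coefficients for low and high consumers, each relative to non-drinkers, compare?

Each coefficient estimates the adjusted difference between a drinking group and non-drinkers. The median is an arbitrary boundary, and grouping could mislead if the relationship reversed direction. Here it rises steadily, so any reasonable cut places higher expected values in the upper group. Moving the cut would change the sizes of the coefficients while preserving their order, and a cut chosen without reference to the outcome would not create a trend from a flat relationship.

The index itself responds only to weight, height, sex and age. Once sex and age are adjusted for, it mainly tracks weight relative to height, and a kilogram of fat counts the same as a kilogram of muscle. If tea had no relation to muscle but heavier drinkers carried more fat, the same gradient would appear. With typical equations, roughly one BMI unit yields 0.2 kg/m², so modest differences would suffice. If tea were unrelated to body size, both coefficients would lie near zero. This limits the biological interpretation but leaves the predicted ordering intact.

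Both coefficients should therefore be positive, with the high-consumer coefficient larger than the low-consumer coefficient. It need not be twice as large, since the spacing depends on each group's intake and the shape of the curve, and the smaller coefficient may have a confidence interval that includes zero. The result would describe a graded association with the estimated index; attributing it specifically to muscle would require a body-composition measurement such as DXA.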